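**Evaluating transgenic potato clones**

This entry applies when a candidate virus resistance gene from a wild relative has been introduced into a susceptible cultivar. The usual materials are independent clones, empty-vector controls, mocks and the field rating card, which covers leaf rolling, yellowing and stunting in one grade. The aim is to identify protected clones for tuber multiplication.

Grading straight from the card can discard clones with tenfold less virus, because one unchanged symptom sets the grade.

1. Score each symptom separately from 1 to 5, blind, repeatedly and against mocks. Merging scores hides improvements.
2. Compare each with empty-vector controls by Mann–Whitney tests, corrected for multiple comparisons. One gene need not reproduce the wild parent's health.
3. Divide control viral load by clone load, because appearance cannot distinguish resistance from tolerance.
4. Accept resistance when independent clones reproducibly show less virus and at least one milder symptom. Record remaining symptoms as incomplete protection.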